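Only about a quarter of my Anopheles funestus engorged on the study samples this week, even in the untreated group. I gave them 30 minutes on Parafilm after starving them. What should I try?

With controls feeding poorly too, I'd suspect the feeding conditions first, unless your samples were frozen as whole blood, in which case start at step 5. An. funestus is often reluctant on membranes, and my first try would be a longer feed in darkness during its night. Work through these in order:

1. Feed an hour or more after lights off, and leave the cups undisturbed for 45 to 60 minutes. Let the females settle in them for several hours beforehand.

2. Stretch the Parafilm both ways until it is nearly transparent, and make sure it touches the netting. Rub it with a worn sock and breathe gently over the cups to provide host cues. Collagen membrane is a good alternative.

3. Measure the temperature at the membrane, aiming for 36 to 37°C, since it can run well below the setting.

4. Use females about five to seven days old, with sugar removed for around 12 hours and water available. Shorten that if they look weak or are dying before the feed.

5. Consider the meal, as old or haemolysed blood can be less acceptable. Freezing bursts red cells, and some Anopheles barely feed on thawed whole blood. An. funestus may be similar, so use fresh blood or separate the plasma before freezing. If your samples are plasma or serum, add fresh, compatible, washed red cells to 40 to 50%. ATP at about 1 mM may also help, provided every group gets it.

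Before using more study samples, compare your untreated sample with the usual colony blood, each on Parafilm and a second membrane, with about 25 females per cup. If only the colony blood works, the meal is the problem. Few landings point to timing, warmth or hunger, whereas probing without filling points to the membrane or meal.

If the rate stays low, particularly in a colony used to live hosts, set up four times as many females as you need and keep only the fully engorged ones. Over several generations, breeding from those that accept the membrane usually improves matters.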